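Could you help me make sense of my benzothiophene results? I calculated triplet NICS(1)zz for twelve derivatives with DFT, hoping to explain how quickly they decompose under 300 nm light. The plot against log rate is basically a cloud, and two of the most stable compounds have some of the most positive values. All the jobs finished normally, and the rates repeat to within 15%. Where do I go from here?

Most likely, triplet antiaromaticity doesn't control these rates. NICS says nothing directly about absorption, triplet yield or reaction barriers, so your cloud may be a real result. I would proceed in this order:

1. Convert rates to relative quantum yields using the photons absorbed at 300 nm, since stable compounds may simply absorb less.
2. Compare air-saturated and degassed samples of a fast and a slow compound. Acceleration in air suggests photooxidation, while slowing suggests a reactive triplet, which you can test by sensitization.
3. Identify the main products, because different mechanisms won't share one trend.
4. Inspect spin densities and confirm that zz is perpendicular to each ring, starting with those two stable compounds.

If a common triplet reaction emerges, calculate its barriers. Otherwise, examine S1.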